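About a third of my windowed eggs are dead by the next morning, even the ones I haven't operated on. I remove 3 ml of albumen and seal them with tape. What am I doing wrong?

My best bet is drying through a leaky seal. Use stretchy electrical tape, press out every crease, and incubate at 37.5 to 38°C and at least 60% humidity, with turning off. Add a few drops of sterile Ringer's with penicillin and streptomycin before sealing.

Next is damage during windowing. Removing 3 ml is normal, but keep the needle pointing steeply down at the blunt end, away from the yolk, and check that the embryo has dropped before cutting.

Look inside the dead eggs. Dry, stuck embryos implicate the seal, leaking yolk means injury, and foul, cloudy albumen suggests infection, so sterilise your tools.

If it's unclear, compare ten unopened, ten drained and ten windowed eggs overnight. Deaths in the unopened group point to the incubator or egg supply.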